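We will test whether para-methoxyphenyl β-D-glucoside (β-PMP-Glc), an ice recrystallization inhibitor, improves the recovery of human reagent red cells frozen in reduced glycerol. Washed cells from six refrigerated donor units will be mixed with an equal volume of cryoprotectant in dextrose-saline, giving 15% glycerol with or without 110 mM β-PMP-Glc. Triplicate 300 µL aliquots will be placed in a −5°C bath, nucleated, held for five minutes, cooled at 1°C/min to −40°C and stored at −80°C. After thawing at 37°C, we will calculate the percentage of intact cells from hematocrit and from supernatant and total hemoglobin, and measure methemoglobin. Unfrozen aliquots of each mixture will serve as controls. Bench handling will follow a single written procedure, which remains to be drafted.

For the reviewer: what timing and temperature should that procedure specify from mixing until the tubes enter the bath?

The interval before cooling determines how much of each solute is inside the cells when ice forms. Glycerol crosses human red cell membranes readily, and at room temperature the initial shrinkage and recovery should be complete within a few minutes. Entry is slower in the cold, so cells taken straight from refrigerated units could behave differently from those left on the bench. The five minutes at −5°C cannot be relied upon to even this out, because ice is already drawing water from the cells.

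The glucoside is less predictable. Its sugar should slow passage through the membrane, while its aromatic group may permit gradual entry. Whatever remains outside adds up to about 110 milliosmoles per litre and shrinks the cells, whereas any that enters could act on intracellular ice. A variable wait could therefore change both cell volume and protection in the treated arm, long after the glycerol controls have settled. I regard this as a plausible risk, and it favours a fixed exposure without assuming that the glucoside reaches equilibrium.

Cleavage of the compound would release 4-methoxyphenol, which could promote hemoglobin oxidation. However, the glycosidic bond should be stable over minutes near neutral pH, mature red cells lack lysosomes, and washing removes most plasma enzymes. The methemoglobin measurements and unfrozen controls would also reveal consequential oxidation or lysis. There is thus little reason to hold the mixtures on ice at the expense of glycerol entry. Nor is there a clear need for 37°C, which would accelerate any unwanted chemistry when glycerol already loads quickly enough.

I recommend bringing the washed cells and solutions to 22 ± 2°C before mixing, then holding them at that temperature for ten minutes, within a minute either way, from the end of cryoprotectant addition to entry into the bath. Aliquoting should fall within that period. Mixing should be staggered so that every tube in both arms receives the same exposure, with its unfrozen control timed alike. Ten minutes is a practical choice rather than a demonstrated optimum, but I am fairly confident that it allows adequate glycerol loading and a fair comparison.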